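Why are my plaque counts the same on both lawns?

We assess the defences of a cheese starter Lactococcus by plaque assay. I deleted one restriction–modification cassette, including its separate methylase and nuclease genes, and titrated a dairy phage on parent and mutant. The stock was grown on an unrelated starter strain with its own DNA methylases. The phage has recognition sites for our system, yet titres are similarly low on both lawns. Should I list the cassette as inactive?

The detail that matters is that the methylase went out with the nuclease. Losing methylation can derepress a Type IV nuclease, which attacks methylated DNA, and your phage may carry marks from its previous host. The parent could be blocking it with the cassette while the mutant blocks it with something else. A plaque ratio, like a transformation ratio, isolates the cassette only if other barriers stay equal. How often such swaps occur is unknown, and healthy growth or a clean genome sequence cannot rule one out.

1. Make a strain with only the cassette's nuclease inactivated, and confirm that methylation remains. This is the essential comparison.

2. Prepare the same phage on the unrelated starter, the parent and the cassette deletion. Titrate every stock on the parent and both mutants.

3. Using a stock with unprotected sites, calculate fold restriction as titre on the nuclease-only mutant divided by titre on the parent. Work out intervals from log titres across independent cultures. Parent-grown phage should bring the ratio close to one.

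4. Examine source effects on the cassette deletion. Since stocks differ in concentration, express each titre relative to that stock's titre on the nuclease-only mutant. Much better plating by deletion-grown than parent-grown phage suggests methylation-dependent restriction. Regrow the successful stock on the host that gave poor plating. Losing the advantage indicates modification rather than mutation.

5. Grow the deletion strain with the methylase expressed alone, beside an empty-vector control, and repeat the assay. Repression of a second barrier predicts more plaques from the affected methylated stocks and no change for deletion-grown phage.

6. If these checks are positive, compare transcriptomes under those growth conditions for induced nucleases anywhere in the genome. Removing the candidate from the deletion strain should abolish the source effect. A promoter reporter with its methylation site intact or disrupted tests direct repression.

Report little restriction of this phage only if the unprotected ratio in step 3 lies tightly around one. If both mutants plate every stock alike, your first design was sufficient. For now, record unchanged net plating and leave the cassette's contribution undetermined.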